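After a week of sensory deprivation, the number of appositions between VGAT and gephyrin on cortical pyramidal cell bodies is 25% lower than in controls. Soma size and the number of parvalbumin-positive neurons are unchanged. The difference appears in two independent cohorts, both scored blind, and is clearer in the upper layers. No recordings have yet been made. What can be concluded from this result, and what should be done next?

Deprivation reproducibly reduces detectable VGAT and gephyrin appositions on pyramidal somata, and neither smaller somata nor PV cell loss explains it. Synapse loss is plausible, but reduced VGAT or gephyrin could push surviving synapses below threshold. Even normally, some somatic synapses can lack detectable gephyrin, so a rise in that fraction would mimic loss. Weaker inhibition and PV involvement remain unproven, and the layer difference needs a treatment by layer interaction test.

First, reanalyse each marker's number and intensity separately across several thresholds. Losing both favours structural loss, whereas dimming suggests protein changes. Evidence on gephyrin-negative synapses is mixed, so check in both groups by counting boutons facing somatic GABA-A receptor α1 or γ2, scoring gephyrin separately. Staining for synaptotagmin-2 and CB1 would distinguish PV from CCK inputs.

Then record miniature IPSCs in layer 2/3 pyramids. Lower frequency would fit fewer synapses or reduced release, which PV-evoked responses and paired-pulse ratios help separate. Smaller amplitudes would suggest postsynaptic weakening. Use electron microscopy if you need to establish physical elimination.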